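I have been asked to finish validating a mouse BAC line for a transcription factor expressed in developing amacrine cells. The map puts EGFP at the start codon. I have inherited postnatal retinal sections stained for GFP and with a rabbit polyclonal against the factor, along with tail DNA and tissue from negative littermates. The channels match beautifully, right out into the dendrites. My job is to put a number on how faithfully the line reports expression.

Normally I would count double positives, but that number is worthless if the antibody sees the reporter itself. Why would a transcription factor fill dendrites? Despite the map, EGFP might carry an in-frame piece of the factor, making even wrongly labeled cells stain. Nobody knows how common that is, so I need to check this line.

I will compare single confocal planes with the negative littermates, turning up the gain to find faint native nuclei. Then I will amplify tail DNA from the 5′ untranslated region into EGFP, sequence it, and look for translated residues shared with the immunogen. If there is a fusion, I will transfect it and plain EGFP separately and see which the antibody stains.

Should it recognize the fusion, I will switch to an independent amacrine marker, M. With X as the factor in negative littermates and GFP in carriers, I will compare N(X+ and M+)/N(X+) and N(X+ and M+)/N(M+) at matched ages spanning a change in native expression. If both track, I can claim that the populations agree, though not that every cell does.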